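A microscopist would naturally assume, dear student, that an antibody added to both drug and control dishes cancels out. Yet antibody against von Willebrand factor traps this protein as cells secrete it. Add an actin-disrupting drug, and secretory granules fuse with one another far more often, probably because membrane retrieval stalls. Either alone does little, so the drug gets credit for a joint effect. A shared label can act unequally. Now consider your plan.

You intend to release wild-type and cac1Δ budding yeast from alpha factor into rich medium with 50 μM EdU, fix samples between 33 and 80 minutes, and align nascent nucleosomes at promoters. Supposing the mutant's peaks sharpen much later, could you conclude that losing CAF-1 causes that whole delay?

You too have a label in both arms, free to interact with the one thing that differs. EdU corresponds to the antibody, the deletion to the drug, and delay to the extra fusion. Although wild type tolerates this dose, in cac1Δ it can switch on the checkpoint and seriously obstruct S phase. Unlabelled, the mutant replicates roughly on time. The evidence is qualitative and nobody knows the mechanism, but you could be crediting the deletion with a delay that needs EdU too.

So you could not draw that conclusion. The microscopist can label after fixation, whereas you must mark DNA as it is made. Do that by density in both strains. Grow them in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, arrest for 90 minutes, hold for another 60 in light medium with alpha factor, and release without EdU. Then separate MNase-digested DNA on CsCl gradients, and compare peaks between the replicated and unreplicated fractions.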